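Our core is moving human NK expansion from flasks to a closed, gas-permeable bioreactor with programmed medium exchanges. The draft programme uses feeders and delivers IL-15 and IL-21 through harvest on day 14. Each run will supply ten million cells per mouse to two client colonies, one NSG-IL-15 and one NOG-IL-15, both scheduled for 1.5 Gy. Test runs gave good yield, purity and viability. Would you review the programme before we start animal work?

The most important edit is to end cytokine exposure on day 12. Whatever the vessel, NK cells harvested under stimulation can make irradiated IL-15 transgenic mice lose weight within a day or two, severely with certain donors. Good purity and viability will not warn you of this.

Program a full wash, since a partial exchange leaves cytokines behind, and refill from a bag containing neither IL-15 nor IL-21. Leave the cells for two days, using the same interval for every run. Engraftment should hold up, but allow for a lower yield.

Keep a side culture in cytokines for comparison. At release, count viable cells and confirm that CD69 has dropped while CD16, NKp46, NKG2D and CD38 remain.

Set irradiation separately for each colony, four days before transfer. NSG-IL-15 mice can tolerate 1.5 Gy, whereas NOG-IL-15 mice should start at 0.9 Gy.

This rests on little evidence, and other facilities' experience is uneven. Qualify each donor in your own system with daily weights and irradiation-only controls, lengthening the rest towards four days if needed and viability allows.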